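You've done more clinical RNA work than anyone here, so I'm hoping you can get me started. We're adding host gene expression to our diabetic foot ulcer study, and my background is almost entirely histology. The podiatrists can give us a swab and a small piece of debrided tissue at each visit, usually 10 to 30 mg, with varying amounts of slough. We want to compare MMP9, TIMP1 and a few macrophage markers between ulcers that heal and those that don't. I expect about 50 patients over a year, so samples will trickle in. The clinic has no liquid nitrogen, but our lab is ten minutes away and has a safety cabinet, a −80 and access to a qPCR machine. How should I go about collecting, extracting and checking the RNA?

I'd use the tissue, put it straight into RNAlater in the clinic, and extract in batches with TRIzol followed by a column. You won't need liquid nitrogen. Swabs mostly collect surface neutrophils and bacteria, so keep them for microbiology or as a backup.

- Ask for viable tissue from a consistent site, such as the wound edge, after saline cleaning. Slough and callus yield little useful RNA, so trim them off and record how much there was.
- Put pieces under 5 mm thick into 1 mL of RNAlater immediately. Leave overnight at 4 °C, remove the liquid and store at −80 °C.
- Homogenise 10 to 20 mg in 1 mL of TRIzol with steel beads, since incomplete disruption is the usual cause of poor yields from skin. Mince first, then try two 2 minute bursts at 25 Hz, cooling between them. Handle unlysed tissue in the safety cabinet and phenol and chloroform in a fume hood.
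- Add 200 µL of chloroform, spin at 12,000 g for 15 minutes at 4 °C, and take the aqueous phase into the column protocol. Use on-column DNase and elute in 30 µL. Without a fume hood, use a fibrous tissue kit with proteinase K instead.
- Quantify by Qubit, look for A260/280 near 2, and check integrity on a TapeStation if available. Partial degradation is common and usually tolerable with amplicons of 70 to 120 bases.
- Reverse transcribe a fixed amount, around 200 ng, with random primers and no-RT controls. Bacterial RNA inflates the total, so judge samples by their human reference genes. Test RPLP0, TBP, PPIA and YWHAZ, and keep the steadiest two or three.

Pilot five or six specimens, including sloughy ones, then mix healers and non-healers in each batch and record infection status.

Whenever there's enough, fix an adjacent piece for H&E and CD68. Your histology will help distinguish more macrophages from higher expression per macrophage, which qPCR alone cannot do.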